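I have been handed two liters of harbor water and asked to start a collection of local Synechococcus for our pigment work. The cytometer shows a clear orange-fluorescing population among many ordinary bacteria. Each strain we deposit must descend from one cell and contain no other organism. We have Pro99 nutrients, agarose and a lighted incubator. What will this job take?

My first thought is pour plates, but bacteria can probably swim through soft agar to my colonies. Diluting them away is a poor alternative, since lone Synechococcus often die without bacterial support. I need living helpers behind a membrane that passes only their chemicals.

I'll boil 0.3% low-melting agarose in sterile seawater, add Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate at 45°C, then 100,000 Alteromonas per mL at 35°C. After passing the sample through a 0.8 µm filter, I'll recount and dilute to 500, 250 and 125 Synechococcus per mL. Each set plate gets a 0.2 µm polyethersulfone membrane, followed immediately by twelve 10 µL drops.

I must let those dry completely in the hood, for 30–60 minutes, or contaminants will swim across the surface. Then I'll seal the plates and allow four to six weeks in the light.

My weakest drops average 1.25 cells, so a similar colony average would support single-cell origin. With so many bacteria in this water, I'll pick generously and screen everything by marine broth and SYBR staining, replating as needed.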